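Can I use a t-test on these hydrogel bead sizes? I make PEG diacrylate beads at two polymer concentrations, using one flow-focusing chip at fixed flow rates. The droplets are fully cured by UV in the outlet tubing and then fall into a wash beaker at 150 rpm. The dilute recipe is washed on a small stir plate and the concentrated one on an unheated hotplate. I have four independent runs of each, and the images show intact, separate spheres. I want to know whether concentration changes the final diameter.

A particle's size depends on the flow at the place where its droplet forms. When that place is a stirred bath, the stirrer is an experimental factor, because two models at the same setting can break up liquid differently. Giving each recipe its own plate would then mix a hardware effect into the comparison.

Your droplets form in one chip and are fully cured before they reach either beaker. The plates just circulate finished beads, so they have no part in droplet breakup, and you can go ahead with the t-test.

Calculate the mean diameter of each run and take its natural logarithm. Compare the two sets of four values with Welch's test. Use runs as your observations, since beads from one run share a preparation and are not independent replicates. Exponentiating the difference and the ends of its 95% confidence interval gives the size ratio between recipes and its uncertainty. You can report that as the effect of concentration on washed bead diameter for this chip and these flow rates.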